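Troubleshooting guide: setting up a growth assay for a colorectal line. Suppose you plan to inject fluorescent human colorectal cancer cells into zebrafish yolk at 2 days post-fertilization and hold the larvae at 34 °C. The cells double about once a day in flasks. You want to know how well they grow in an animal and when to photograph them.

Pilot the yolk against the perivitelline space, with daily imaging, before committing to a site. Cells that thrive elsewhere can grow, stall or shrink in yolk. Human melanoma at 34 °C, for instance, loses about a third of its burden there between days 1 and 3 after injection, yet more than doubles in the perivitelline space. Results differ between labs, so your colorectal line needs its own check.

1. Inject similar cell numbers at both sites, and keep both groups at the same temperature.
2. Image each larva daily from day 0 to day 6 with fixed settings. A last-day photograph can hide a reversal: B16 mouse melanoma in yolk at 31 °C expands for three days and then drops abruptly.
3. Calculate burden as projected tumor area × mean fluorescence. Calibrate it to cell number and divide by the day 0 value.
4. Plot the curves without assuming a peak. If there is one, report growth as peak/initial and persistence as final/peak. Otherwise, report final/initial.
5. Count distant foci separately, since cells can keep spreading while total burden falls.

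If burden rises and then falls late, try dexamethasone first, at a dose the larvae tolerate and beside a vehicle control. It prevents the B16 drop, but rescue of colorectal cells is unproven, so confirm that treated larvae retain more tumor on days 5 and 6.

If burden falls from the outset, do not count on dexamethasone or a warmer incubator, as neither is an established remedy for that pattern. Look at the perivitelline group. If the cells grow only there, run the assay there.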